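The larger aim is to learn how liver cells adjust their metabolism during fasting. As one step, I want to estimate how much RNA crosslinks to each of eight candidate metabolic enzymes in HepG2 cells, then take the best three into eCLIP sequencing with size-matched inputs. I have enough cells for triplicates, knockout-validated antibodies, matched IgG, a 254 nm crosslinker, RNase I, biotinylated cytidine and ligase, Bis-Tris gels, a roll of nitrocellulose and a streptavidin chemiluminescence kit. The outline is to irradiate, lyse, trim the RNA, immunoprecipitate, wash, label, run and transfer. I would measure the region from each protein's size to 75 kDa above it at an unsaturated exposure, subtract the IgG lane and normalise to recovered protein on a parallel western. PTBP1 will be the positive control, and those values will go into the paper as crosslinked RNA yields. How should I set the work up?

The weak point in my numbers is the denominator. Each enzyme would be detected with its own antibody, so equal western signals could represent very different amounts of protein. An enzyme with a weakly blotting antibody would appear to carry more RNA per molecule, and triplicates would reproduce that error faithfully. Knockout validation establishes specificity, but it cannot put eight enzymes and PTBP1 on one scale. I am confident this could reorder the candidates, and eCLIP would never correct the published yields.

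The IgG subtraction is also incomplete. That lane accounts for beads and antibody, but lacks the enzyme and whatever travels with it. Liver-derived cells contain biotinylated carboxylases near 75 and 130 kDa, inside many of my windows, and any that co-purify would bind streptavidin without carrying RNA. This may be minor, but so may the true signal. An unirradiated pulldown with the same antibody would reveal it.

That control also bears on a more basic question. What in my measurement shows that the RNA is crosslinked? The ligase labels suitable ends whether or not they are attached to protein, so I am relying on the gel and an untested roll of nitrocellulose to remove the rest. Even a small remainder could rival a weak enzyme's signal. IgG would not account for RNA carried down by the enzyme itself, and a bright PTBP1 lane would say little about it.

I will run the outline in triplicate, pairing every enzyme and PTBP1 with a pulldown from an equal amount of unirradiated cells. Each pair will share a gel, a piece of that membrane and an unsaturated exposure. I will subtract the unirradiated signal over the same window and report the ratio too. For the denominator, I will use stained enzyme bands calibrated against BSA. The paper will give relative UV-dependent signal per mole, and the three highest reproducible values will go into eCLIP with size-matched inputs.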